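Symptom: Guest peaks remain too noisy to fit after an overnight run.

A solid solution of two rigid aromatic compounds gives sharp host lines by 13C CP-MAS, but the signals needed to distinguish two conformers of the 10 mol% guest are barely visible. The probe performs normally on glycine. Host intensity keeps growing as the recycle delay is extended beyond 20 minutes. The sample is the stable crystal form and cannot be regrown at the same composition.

Signal-to-noise in a fixed time varies as 1/√T1 of the protons, so faster relaxation achieves far more than another night of averaging. A paramagnetic additive can provide it without co-crystallization. Ball-mill the dry solid with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes. T1 can fall to roughly a second, improving sensitivity some thirtyfold. Remeasure it and recycle at 1.3 × T1. Experience across compounds is limited, so compare powder diffraction before and after, and treat a new portion more gently if the pattern changes.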